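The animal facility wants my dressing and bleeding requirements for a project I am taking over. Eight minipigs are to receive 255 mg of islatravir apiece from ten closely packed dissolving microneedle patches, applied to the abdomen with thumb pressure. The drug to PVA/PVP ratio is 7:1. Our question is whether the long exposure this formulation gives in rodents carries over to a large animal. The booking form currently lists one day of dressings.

Before I think about bleeds, I need the dose to get into the animal. There is very little polymer in these tips, and the drug dissolves poorly. On a living minipig they can take upwards of two days to go. With the booking as it stands, I would strip off most of the islatravir, get under 1% into the blood, and wrongly conclude that the formulation cannot work in a large animal.

Would a quick run on excised piglet skin protect me? No, because that skin takes about a third of the load in a day and would falsely reassure me. Wetting the site or pressing harder would be a gamble, since water shortage and shallow insertion are still only guesses at the cause.

What does work is 48 hours under a dressing. Most tips dissolve, and plasma stays positive for five days at least. I will plan for uneven uptake, around 5–60%, measured against an intravenous reference.

I am changing the booking to two days of covered wear and a week of bleeds.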